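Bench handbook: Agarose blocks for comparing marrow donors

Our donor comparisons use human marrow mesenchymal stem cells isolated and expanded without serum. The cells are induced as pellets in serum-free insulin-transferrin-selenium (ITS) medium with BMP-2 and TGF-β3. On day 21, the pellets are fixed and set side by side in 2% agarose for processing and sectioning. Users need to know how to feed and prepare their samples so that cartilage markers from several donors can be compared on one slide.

Most people would reach for the standard ITS pellet medium, and that is the right choice. Adding 5% defined expansion medium matters when these cells must live dispersed in agarose during induction, where the standard medium can fail to sustain them. Here they grow as pellets and meet agarose only after fixation, so proceed normally.

1. Centrifuge equal cell numbers for each donor, because pellet size affects nutrient supply and differentiation.
2. Feed all pellets with the standard medium on the same schedule for 21 days, so that feeding differences do not masquerade as donor differences.
3. Fix every pellet for the same time and rinse, because fixation affects antibody binding.
4. Set the pellets at one depth in agarose and record their positions, so that a single section includes every donor and each can be identified.
5. Process, section and stain for procollagen IIB, since that isoform is specific to cartilage.
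6. Include a positive control and a section without primary antibody, so that you can recognize failed staining and background.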